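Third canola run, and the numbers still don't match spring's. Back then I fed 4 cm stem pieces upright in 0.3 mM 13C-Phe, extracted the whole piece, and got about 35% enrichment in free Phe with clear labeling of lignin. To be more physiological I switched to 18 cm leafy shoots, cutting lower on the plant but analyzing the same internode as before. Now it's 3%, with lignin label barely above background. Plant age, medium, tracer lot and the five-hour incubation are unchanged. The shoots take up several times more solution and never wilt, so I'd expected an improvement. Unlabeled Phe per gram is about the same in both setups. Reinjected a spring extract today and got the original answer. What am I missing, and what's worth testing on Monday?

The added stem below your internode is probably stripping out the Phe. Lignifying tissue just above a cut can capture and consume it, leaving little a few centimeters higher. In spring your sample included that tissue, whereas now it sits well above it. Leaves may also pull tracer past the internode, since extra uptake mostly reflects transpiration. The reinjection and unchanged unlabeled pool argue against instrument drift or dilution.

To check this in canola on Monday, run these for five hours at 0.3 mM, with three or four replicates each:

1. Repeat the 4 cm pieces. About 35% confirms that the setup is responsible, while a low value points to the plants or feed. Analyze upper and lower halves separately in a few extras, since spring's average may have been dominated by the lower half.

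2. Repeat the leafy shoots, analyzing leaves and consecutive 2 cm segments from the cut through the target. A steep drop above the base supports capture there.

3. Feed leafy shoots cut just below the target, and sample the first 2 cm. Improvement implicates the lower stem.

4. Feed defoliated 18 cm shoots. Improvement implicates the leaves.

Rinse and blot everything, because adhering feed inflates free Phe enrichment, and keep the pellets, since lignin label is the better evidence of delivery to cells.

If you need leafy shoots, cut just below the target. If labeling stays weak, keep one or two leaves and try 1 mM for 24 hours, though extra Phe may itself speed lignification. Otherwise, go back to the short pieces.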